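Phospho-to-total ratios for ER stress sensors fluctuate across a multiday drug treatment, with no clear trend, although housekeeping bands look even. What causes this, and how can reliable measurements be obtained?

The likeliest cause is variation in sample handling and blot quantification. Housekeeping bands reveal nothing about phosphate loss and often look even because they are saturated. Phospho-PERK and phospho-IRE1α are weak signals, and dividing one noisy band by another magnifies the error. Culture conditions come next, since feeding, drug decay and increasing confluence all alter ER stress. Real feedback can also produce fluctuations, but these should recur across experiments.

To distinguish them, run the same lysates twice. Disagreement points to blotting. If the blots agree but replicate dishes differ, look at harvesting or culture. If independent experiments reproduce the pattern, it is probably biological, though check whether it follows your feeding schedule.

Harvest at a fixed interval after feeding and dosing, with a vehicle control at every time point. Lyse immediately on ice with fresh phosphatase inhibitors and freeze single-use aliquots. Run each time course on one gel, within a linear range established by dilution, and check transfer with a total protein stain. Avoid stripping, include a thapsigargin positive control, and plot phospho and total signals separately across at least three experiments, because the totals can change too.

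If the ratios remain noisy, use the PERK mobility shift or a Phos-tag gel for IRE1α, supported by ATF4 protein and qPCR for spliced XBP1 and CHOP. ATF4 and spliced XBP1 can fade while the sensors stay phosphorylated, so their late absence doesn't show that a sensor is off.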